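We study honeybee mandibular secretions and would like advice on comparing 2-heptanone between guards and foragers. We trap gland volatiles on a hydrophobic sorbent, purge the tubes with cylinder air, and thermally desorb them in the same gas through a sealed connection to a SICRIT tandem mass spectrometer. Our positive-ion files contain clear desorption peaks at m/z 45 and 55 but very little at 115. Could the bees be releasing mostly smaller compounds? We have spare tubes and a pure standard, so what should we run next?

Those two peaks are what 2-heptanone itself can produce in your setup, so hold off on a biological explanation. Purging removes the sample's water, and the cylinder supplies almost none. Under these conditions ionisation can remain a proton transfer, with an m/z 29 ion, probably N₂H⁺, as the donor. Its energy yield equals the ketone's proton affinity, around 830 kJ/mol, less nitrogen's 494. That is over 300 kJ/mol, more than twice the yield from H₃O⁺, and it cleaves the ion into products such as C₂H₅O⁺ (45) and C₄H₇⁺ (55) before any deliberate collision step. You should not count on finding the missing signal as an NO⁺ adduct either.

Start by desorbing a clean tube while scanning upward from about m/z 10. A trio at 29, 30 and 32 marks the dry regime, whereas 37 together with 55 marks the humid one.

Then make the essential change, which is to add air bubbled through pure water after the desorber. Let it make up about three quarters of what enters the source, and leave it running for eight minutes or longer. Calibrate with spiked tubes and compare guards with foragers at this one humidity, using 115 and checking its hydrate at 133. Avoid quantifying on 55, which now includes a water cluster.

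To explain your existing files, acquire a collision spectrum of the standard's humid 115 ion at roughly 20 V in argon. Remove the humidity, keep the source settings, and desorb another standard after the reagent ions settle. Total current may drop more than tenfold. Agreement between the main fragments, with little radical-cation signal at 58, supports breakup following protonation. Store this dry pattern separately as an aid to recognising isomers.

For a check on the donor, isolate 29 and expose it to CO₂ at zero collision energy. N₂H⁺ will form 45 and HCO⁺ will not, although a mixture remains possible.

Only a few small ketones and acids underpin this proposed mechanism, so test other gland components individually before assigning their peaks.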